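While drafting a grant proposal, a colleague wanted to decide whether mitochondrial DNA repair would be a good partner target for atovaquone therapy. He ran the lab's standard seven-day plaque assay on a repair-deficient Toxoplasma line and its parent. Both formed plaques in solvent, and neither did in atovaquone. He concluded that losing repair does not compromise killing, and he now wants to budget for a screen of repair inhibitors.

The screen rests on a conclusion that these plates cannot support. Repair-deficient parasites can tolerate atovaquone while growing too slowly to form plaques within a week. If this line does, blocking repair might leave more survivors and undermine the proposed combination.

Before budgeting, he should repeat the assay, adding drug 4–5 hours after infection and leaving it in place for about 12 days. A short pulse would only tell him about recovery after removal. Healthy vacuole clusters on spare plates at days 5 and 7 would show that the empty wells are misleading.

He should fix one treated set on day 5 to detect fast growth, separate solvent plates at days 5–7, and the main treated plates together at the late endpoint. For each strain, percent survival is 100 × treated plaques / solvent plaques, with small plaques included.

Higher late survival in the mutant would argue against his premise. The precedent is limited to one lineage, so he should confirm the timing on spares and include a complemented strain.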